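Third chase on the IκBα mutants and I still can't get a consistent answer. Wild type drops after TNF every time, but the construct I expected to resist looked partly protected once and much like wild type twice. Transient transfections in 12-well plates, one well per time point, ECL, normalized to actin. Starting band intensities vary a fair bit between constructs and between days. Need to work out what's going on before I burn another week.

My best bet is that the assay is too noisy to show partial protection. Each time point is a separate transfection, and actin corrects for loading but not transfection efficiency. ECL adds to this, since a saturated starting band hides loss and could explain the one "protected" result.

Before repeating anything, I'll rerun existing lysates with a twofold dilution series of time zero, using fluorescent detection or unsaturated camera exposures. If the discrepancy disappears, it was detection. I'll also check that I'm measuring only the tagged protein, because endogenous IκBα would make a resistant mutant appear to drop.

Next time I'll transfect one dish per construct, split it into wells the next day, and treat the day after. I'll titrate DNA to get similar, modest starting levels, since excess IκBα can outstrip the degradation machinery. I'll sample at 0, 5, 15, 30 and 60 minutes after 10 to 20 ng/mL TNF, with duplicate zeros, cycloheximide to block resynthesis, and a cycloheximide-only control. S32A/S36A will be my resistant benchmark, and endogenous IκBα will confirm that TNF worked.

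If S32A/S36A holds and my mutant still drops, I'll resequence the prep and then believe it, since lysine mutants can be ubiquitinated at other sites. If the scatter persists, I'll make stable pools.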